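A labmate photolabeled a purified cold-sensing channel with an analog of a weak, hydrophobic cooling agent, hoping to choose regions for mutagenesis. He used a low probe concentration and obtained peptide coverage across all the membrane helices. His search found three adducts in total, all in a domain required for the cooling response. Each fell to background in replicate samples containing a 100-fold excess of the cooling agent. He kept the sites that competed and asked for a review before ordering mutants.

Every detected adduct was protected, so his filter discarded nothing. Selecting by competition becomes risky when a site stays labeled, because a weak parent may fail to dislodge a tighter probe or may bind alongside it. Such a site would need a probe titration and independent evidence before anyone judged it. Here there is no such site to rescue, and his selection stands. He should dock both compounds near the three residues, mutate the pocket linings, and record baseline gating along with the response to the cooling agent.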